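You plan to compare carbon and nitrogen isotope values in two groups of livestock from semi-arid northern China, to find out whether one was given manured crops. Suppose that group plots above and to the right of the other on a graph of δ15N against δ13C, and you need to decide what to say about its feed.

The usual reading is manured fodder, but this overlooks wild annual C4 herbs, whose leaves in this region average about 2‰ higher in δ15N than biennial and perennial C3 herbs. Results are inconsistent across labs, so determine the C4-minus-C3 offset locally from co-occurring, unmanured forage. Use δ13C and forage nitrogen concentrations to estimate each group's C4 nitrogen share. Subtract offset × difference in share from the δ15N difference, propagating errors. If nothing distinguishable remains, report wild forage as sufficient. If a clear excess remains, investigate manuring as a possible source.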